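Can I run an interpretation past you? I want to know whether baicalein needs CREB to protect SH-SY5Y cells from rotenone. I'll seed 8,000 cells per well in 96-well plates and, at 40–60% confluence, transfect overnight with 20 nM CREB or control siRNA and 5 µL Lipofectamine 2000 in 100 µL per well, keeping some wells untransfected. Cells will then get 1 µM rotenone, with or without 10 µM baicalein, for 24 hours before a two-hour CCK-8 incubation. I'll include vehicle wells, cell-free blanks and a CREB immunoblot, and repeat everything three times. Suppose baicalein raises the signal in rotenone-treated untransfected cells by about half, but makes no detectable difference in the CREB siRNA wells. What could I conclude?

Lipofectamine 2000 is a cationic lipid that damages membranes in excess, and CCK-8 reports the metabolism of surviving cells. A 96-well transfection normally uses roughly 0.2–0.5 µL, so 5 µL is at least tenfold too much. Overnight, that will probably kill or badly injure most of your SH-SY5Y cells, leaving little for baicalein to rescue.

You could conclude that baicalein raises the signal in untransfected cells, but not that it needs CREB. Expect protection to vanish with control siRNA too, and low readings even without rotenone. Titrate the lipid down until control-transfected cells stay healthy, then confirm knockdown. Protection that persists with control siRNA but disappears with CREB siRNA, in otherwise viable cells, would support CREB dependence.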